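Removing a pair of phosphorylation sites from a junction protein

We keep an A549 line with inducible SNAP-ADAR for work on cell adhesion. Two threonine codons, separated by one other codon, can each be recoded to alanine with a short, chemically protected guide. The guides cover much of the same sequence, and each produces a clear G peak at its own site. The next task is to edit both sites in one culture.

A G peak arises because the editor converted adenosine to inosine, which remains after the guide has gone. These guides appear to bind only briefly, so overlapping ones can work on the same message in turn. Starting with staggered delivery or a dual-site guide is therefore probably wasted effort.

1. Induce 24 hours ahead and maintain induction, so that enzyme is ready.
2. Combine both existing guides in one transfection at their validated doses, typically 2 pmol each per 150 µL well. Much more can exhaust the shared enzyme.
3. In control wells, replace either guide with a non-overlapping one that recruits the enzyme. The supporting evidence is sparse, and this checks your pair at equal total dose.
4. Capture leftover guides with complementary DNA so they cannot disturb reverse transcription, then calculate G/(A+G) from peak heights.
5. Reserve staggering or redesign for a loss unique to the overlapping pair. A loss with any partner suggests limited enzyme or delivery and calls for titration.
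6. Sequence individual amplicons if both edits must share a molecule, because bulk traces cannot show linkage.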